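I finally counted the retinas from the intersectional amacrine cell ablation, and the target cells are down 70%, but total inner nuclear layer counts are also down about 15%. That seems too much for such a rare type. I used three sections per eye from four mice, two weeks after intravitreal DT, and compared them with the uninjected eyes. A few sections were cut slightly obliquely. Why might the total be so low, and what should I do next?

My best bet is sampling, since a rare type can't explain 15%, but real damage needs excluding.

1. Oblique cuts and mismatched eccentricity can easily shift counts this much. Recount blind using six or more perpendicular sections near the optic nerve head, comparing paired eyes for each mouse.
2. Injection injury or DT toxicity could contribute, and uninjected eyes control for neither. Add vehicle-injected eyes and DT-injected, DTR-negative littermates. If these lose cells, reduce the volume (1 µl or less) or dose, respectively.
3. DTR may be expressed beyond your target. Stain uninjected retinas for it and test single-recombinase DTR controls with DT, since leak too faint to stain could still sensitise cells. Start with the broader driver, and change the driver or DTR allele if necessary.

Recount first, and stain spare sections for PAX6, VSX2 and SOX9 to see which classes are affected. If it remains ambiguous, use whole mounts.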